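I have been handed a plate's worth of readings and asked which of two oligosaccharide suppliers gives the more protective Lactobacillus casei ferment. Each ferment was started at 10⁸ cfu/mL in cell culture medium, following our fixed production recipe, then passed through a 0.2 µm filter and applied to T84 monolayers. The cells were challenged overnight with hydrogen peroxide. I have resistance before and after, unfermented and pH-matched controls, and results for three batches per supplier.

A hasty ranking by final ohms would credit a supplier for monolayers that happened to start tighter. I will subtract the blank and divide each final reading by its own baseline.

Does the 10⁸ inoculum worry me? It would if live bacteria spent the night on these cells. Then a heavy start could erase the oligosaccharides' growth advantage and add to the injury, and I would want challenged wells at tenfold steps around 10⁵ cfu/mL. But these ferments were filtered. Nothing is multiplying on the monolayer, and that inoculum is just part of the recipe for the products I have to compare. The ordinary comparison will do.

I will check that peroxide lowered resistance, then subtract the peroxide-only ratio from each treated ratio. I will average wells within batches and report the difference between suppliers with a confidence interval, counting batches as replicates. The unfermented and pH-matched controls will show whether the ingredients or acidity account for any benefit. With only three batches each, I may have to report that I cannot separate them.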